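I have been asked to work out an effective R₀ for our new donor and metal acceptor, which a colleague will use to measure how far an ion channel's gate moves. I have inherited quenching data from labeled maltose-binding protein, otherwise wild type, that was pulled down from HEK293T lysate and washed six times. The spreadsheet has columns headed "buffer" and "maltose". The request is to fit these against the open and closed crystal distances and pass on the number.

Wild-type MBP from these cells can purify already closed, apparently gripping a host ligand despite washing and ion exchange. Micromolar maltose affinity tells me nothing about that ligand's release. If both columns represent closed protein, my R₀ will be biased, and so will every channel distance. The evidence for carryover is limited, so I'll first compare the columns. Unless they show full switching, I'll remake the standard with W340A to weaken the pocket, and close it with 10 mM maltose, since Kd becomes about 280 µM. I'll fit R₀ only after seeing a saturable change.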